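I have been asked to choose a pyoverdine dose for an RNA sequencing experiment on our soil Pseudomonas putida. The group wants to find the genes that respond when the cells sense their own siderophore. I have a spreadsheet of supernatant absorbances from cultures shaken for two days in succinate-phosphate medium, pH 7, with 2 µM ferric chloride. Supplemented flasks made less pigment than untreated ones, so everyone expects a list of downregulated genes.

Before choosing a dose, I need a quiet control. Ferric chloride here leaves untreated cells short of iron and already producing. Added pyoverdine feeds them, so I could end up sequencing iron relief and missing induction. I'll repeat the pilot, adding pyoverdine first and then freshly dissolved ferrous sulfate to 2 µM. Despite oxidation, that salt can hold synthesis down for two days without a chelator. This rests on one strain, so I'll confirm that my untreated flasks grow with almost no pigment. Then I'll choose the dose by pyoverdine made beyond what I supplied.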